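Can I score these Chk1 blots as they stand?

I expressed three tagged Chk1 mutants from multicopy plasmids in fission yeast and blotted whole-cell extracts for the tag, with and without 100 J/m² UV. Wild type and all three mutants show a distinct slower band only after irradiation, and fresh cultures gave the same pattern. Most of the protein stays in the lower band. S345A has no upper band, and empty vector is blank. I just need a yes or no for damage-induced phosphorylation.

Yes, score all three as positive from the blots you have.

Extract blots become misleading when a mutant fails to shift. Multicopy expression leaves a smaller proportion of Chk1 in the upper band, and a mutation can lower it beyond detection even though wild type still shifts. In that situation you would immunoprecipitate from about 10 mg of protein and blot for phospho-S345 and the tag before making a negative call.

Each of your mutants has a distinct, repeatable band that appears after damage, so you have no apparent negative to investigate. The S345A and vector lanes also behave as they should. A heavy lower band is expected with these plasmids and does not undermine the result. Enrichment would cost you large cultures without changing your answer.

Report that each mutant undergoes damage-induced phosphorylation as judged by mobility shift, and show the untreated and irradiated lanes together with the controls. State in the legend that expression was multicopy. If you later want to claim normal checkpoint function, that will need its own assay.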